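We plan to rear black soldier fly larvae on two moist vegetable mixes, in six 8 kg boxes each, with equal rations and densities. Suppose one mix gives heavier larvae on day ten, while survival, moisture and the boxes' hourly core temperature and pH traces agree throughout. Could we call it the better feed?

Yes. Judging a long process by its finish can conceal an early episode, much as a next-day brain scan misses a manganese tracer that has already faded from its target. In rearing boxes, that episode is self-heating, which can separate diets by over 20 °C and vanish by harvest, passing for a nutritional difference.

But it needs an unobserved stretch in which the temperatures can part. Your traces would cover the entire run and coincide, so whatever warming occurred would be common to both mixes.

Compare final weights as usual, with boxes as replicates, give the difference with its confidence interval, and report that this mix supports better growth under comparable temperatures.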